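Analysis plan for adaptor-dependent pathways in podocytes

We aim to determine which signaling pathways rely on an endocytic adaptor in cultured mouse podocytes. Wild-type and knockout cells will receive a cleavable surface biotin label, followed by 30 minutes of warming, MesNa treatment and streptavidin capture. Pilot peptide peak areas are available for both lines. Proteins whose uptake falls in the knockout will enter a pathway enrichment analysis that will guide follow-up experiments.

Raw genotype ratios will not be used. Surface label that withstands stripping is counted as uptake in both lines, which can pull ratios toward one and drop true cargo from the enrichment analysis.

Before collection, each line's residual fraction, r, will be measured in never-warmed, stripped cells against unstripped totals. Its uptake, f, will come from warmed, stripped cells after background subtraction. Expected contamination is r(1 − f)/[f + r(1 − f)], so the line with less uptake suffers more. Outside values cannot substitute, because uptake varies and HeLa residuals alone extend from under 0.1% to roughly 2%.

If contamination could change cargo assignments, all stripped, quenched samples will receive free streptavidin while intact (25–50 µg/mL, 30 minutes, 0–4 °C), with five washes before lysis. Because findings are inconsistent between laboratories, we will first require that blocking abolish control staining and retain intracellular staining.

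Each genotype's identically processed never-warmed control will be subtracted at the peptide level. Proteins near background will be flagged rather than given precise ratios. Corrected signals will be normalized to separately measured surface pools before pathways are tested.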